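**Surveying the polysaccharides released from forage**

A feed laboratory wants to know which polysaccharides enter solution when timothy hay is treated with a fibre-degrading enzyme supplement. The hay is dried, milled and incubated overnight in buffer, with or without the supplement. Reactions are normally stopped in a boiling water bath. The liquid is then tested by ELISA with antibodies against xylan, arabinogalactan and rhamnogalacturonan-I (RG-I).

The boiling step should be replaced. Un-pretreated grass sheds pectic arabinogalactans into buffer even without enzyme, and just 5 minutes at 95 °C can remove much of the soluble arabinogalactan and RG-I signal. The glycans probably precipitate with attached proteins, so removing the hay before boiling is unlikely to save them. Boiled controls suffer the same loss and conceal it.

1. Chill the digests on ice for 5 minutes.
2. Centrifuge at 4,000 × g for 15 minutes at 4 °C.
3. Pass the cold liquid through low-binding 0.2 µm filters.
4. Snap-freeze single-use aliquots and store them at −80 °C.
5. Thaw on ice and coat at a common dilution to compare release.

The evidence is limited and supplies no correction factor. Run replicate no-enzyme controls with and without heating, and accept heat only for antibody groups where they agree.

Chilled enzyme can resume working as plates dry. Just before coating, add enzyme to a clarified control containing soluble xylan. If its signal falls below that of the enzyme-free mixture, read xylan from a heated aliquot and pectic glycans from an unheated one.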